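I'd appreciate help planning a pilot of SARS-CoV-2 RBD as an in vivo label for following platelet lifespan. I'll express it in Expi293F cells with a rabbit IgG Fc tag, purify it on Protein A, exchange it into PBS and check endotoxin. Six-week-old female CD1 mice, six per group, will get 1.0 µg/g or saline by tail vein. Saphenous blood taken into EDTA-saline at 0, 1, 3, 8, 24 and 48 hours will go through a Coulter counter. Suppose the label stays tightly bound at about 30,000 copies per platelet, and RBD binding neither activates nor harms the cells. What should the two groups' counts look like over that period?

I start with what the Coulter counter senses, which is platelet-sized particles remaining in blood. It cannot see the label. A harmless label and one that never bound would both give counts like saline, because new platelets replace old ones.

But would this label be harmless? Each platelet would carry about 30,000 copies of a protein displaying rabbit IgG Fc, which mouse Fc-gamma receptors recognise well. That is effectively an antibody-coated platelet. Mouse platelets lack FcγRIIA, so they may well remain unactivated, but macrophages in the spleen and liver can remove perfectly healthy coated cells. Hundreds to a few thousand IgG molecules per platelet can promote clearance, so this density is ample. The dose is sufficient too: roughly 25 µg supplies about 10¹⁴ dimers, against roughly 5 × 10¹³ needed to coat the circulating platelets.

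Could something else lower the count? Repeated bleeding and clumping during collection could, but both groups share those, and careful small samples should keep the effects modest. Any treatment-specific clumping would show on a smear.

So I expect the saline group to stay near baseline, around 10⁹ platelets per mL, while the RBD-Fc group becomes markedly thrombocytopenic. As a rough forecast, counts should be falling by 1–3 hours, bottom out well below half of baseline at around 3–24 hours, and begin recovering by 48 hours as free protein runs out and new platelets arrive. That curve would reflect clearance caused by the label, so it would not measure the normal lifespan of four to five days. I would use monomeric RBD with the Fc removed, or an Fc-silent fusion, and compare it with the original and with rabbit Fc alone, remembering that Fc alone won't coat platelets and so cannot exonerate the tag. Once counts stay level, I would follow the labelled fraction by flow cytometry for five days, checked against in vivo biotinylation.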